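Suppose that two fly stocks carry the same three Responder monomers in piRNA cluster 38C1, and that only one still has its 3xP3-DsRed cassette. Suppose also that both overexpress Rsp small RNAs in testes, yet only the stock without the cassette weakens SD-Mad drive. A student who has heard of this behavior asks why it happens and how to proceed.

The cassette does mask this insertion's effect on SD-Mad, but the mechanism is unresolved.

Consider how each measurement arises. Sequencing extracts small RNAs from testes and counts those matching Rsp. A progeny ratio records which sperm ultimately function. Between an RNA's presence and a sperm's survival lie steps that the count does not measure, so overexpression cannot guarantee protection.

The marker's strong euchromatic promoter might alter how cluster transcripts are produced or routed, giving RNAs that are detectable but ineffective. Another part of the cassette could instead be responsible. Removing the whole cassette cannot distinguish these ideas, but it reveals the phenotype whichever is right.

The procedure follows directly. Recombine flanking loxP sites with Cre, verify by PCR that the monomers remain without DsRed, and measure drive again. Because crossing can change the background, score two or three independent excisions beside the marked allele and a Cre-exposed parental chromosome, all in a matched background.

Leave the mechanism open in the report, and use the excised stocks to judge what Rsp small RNAs do.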